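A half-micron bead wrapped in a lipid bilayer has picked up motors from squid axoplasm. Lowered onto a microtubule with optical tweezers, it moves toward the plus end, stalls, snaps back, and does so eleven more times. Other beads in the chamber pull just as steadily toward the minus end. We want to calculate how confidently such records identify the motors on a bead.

Start with geometry. Only motors on roughly a tenth of this bead's surface can reach the track. Attached motors and the coverslip probably hinder rotation, so all twelve stalls sample one patch.

Could membrane diffusion refresh that patch? A motor stays there for about area/(4D), where D is its diffusion coefficient. That is around ten milliseconds, whereas binding takes hundreds or more. This mechanism is uncertain, but you can test directly whether orientation matters.

To draw a new patch, raise the bead clear, turn the trap off briefly while watching it tumble, then retrap it and return it to the same microtubule.

Let p be the probability that a bead with both motors pulls plus-ward in a placement, estimated initially from one-way first placements. For similar beads and independent placements, two placements disagree with probability p(1−p) + (1−p)p = 2p(1−p). Single-motor beads never reverse.

All n active placements agree, hiding one motor, with probability pⁿ + (1−p)ⁿ. Our twelve stalls amount to n = 1, for which this equals one. At p = 0.5, six placements bring it below 5%.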